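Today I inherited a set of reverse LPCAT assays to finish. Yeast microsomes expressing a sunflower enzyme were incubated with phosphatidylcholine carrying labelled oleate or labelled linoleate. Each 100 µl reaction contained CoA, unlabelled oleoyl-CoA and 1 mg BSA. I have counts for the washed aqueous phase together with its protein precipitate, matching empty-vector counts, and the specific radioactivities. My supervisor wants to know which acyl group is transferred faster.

These counts arise when LPCAT moves a labelled acyl group onto CoA and the ester survives until extraction. It then stays with the aqueous phase and denatured BSA, while unreacted phosphatidylcholine goes into chloroform.

Survival would worry me if ricinoleate were involved. Yeast thioesterases hydrolyse its CoA ester about five times faster than oleoyl-CoA, and BSA barely protects it. In that case I would have to add in the free acid from the chloroform phase and verify CoA dependence with a scavenger.

My substrates, though, are oleate and linoleate. Both form ordinary unsaturated C18 acyl-CoAs that remain recoverable with this much BSA. The precipitate was counted too, so the protein-bound product is included. The acyl-CoA measurement is a sound basis for this comparison.

I will subtract the matching empty-vector dpm from each sample, divide by the substrate's specific radioactivity, and normalise to protein and incubation time. Then I will average the replicates and report the linoleate-to-oleate ratio with its spread. The existing counts are enough.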